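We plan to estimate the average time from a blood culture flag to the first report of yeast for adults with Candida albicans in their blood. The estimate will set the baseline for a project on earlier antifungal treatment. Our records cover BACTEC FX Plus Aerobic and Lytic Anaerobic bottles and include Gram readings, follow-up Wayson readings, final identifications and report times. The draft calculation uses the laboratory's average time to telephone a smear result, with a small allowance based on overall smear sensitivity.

A quick calculation from overall sensitivity would make yeast reporting look faster than it is. That sensitivity mostly reflects bacteria that are easy to see. In this adult system, both stains miss at least a tenth of C. albicans isolates, compared with about a hundredth or less of Staphylococcus aureus. Yeasts, nearly all C. albicans, account for about half of the isolates missed twice, and their first report has to wait for later detection.

We will therefore build the estimate from our own records for each species.

1. Extract at least twelve months of flagged cultures, starting from final identifications. Starting from telephoned smear results would drop the slowest cases.
2. Confirm that bottles with two negative smears were subcultured and reincubated. Any that were discarded will be reported as having unknown outcomes.
3. Assign every isolate, by species, to detection on Gram, detection only on Wayson or detection on neither. Compare each species' share of the last group with its share of all positives.
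4. Repeat the tally by patient episode, classifying each episode by the route that first revealed the organism. A companion bottle may show yeast promptly, and persistent candidemia may contribute many isolates, so isolate proportions cannot stand in for patient proportions.
5. For C. albicans episodes, measure the time from the first flag to the first report of yeast. Calculate the overall mean by multiplying each route's fraction of episodes by its mean delay and adding the three products.
6. Report the fraction and delay for the slowest route separately, and keep other Candida species apart, since C. glabrata and C. parapsilosis are rarely missed.

The weighting matters. If smear reports took 1 hour and culture reports took 25, a missed fraction of 1% would give a mean of 1.24 hours, whereas 10% would give 3.4 hours.

We will use the local C. albicans episode estimate as the baseline, and require subculture and reincubation after two negative smears throughout the project.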